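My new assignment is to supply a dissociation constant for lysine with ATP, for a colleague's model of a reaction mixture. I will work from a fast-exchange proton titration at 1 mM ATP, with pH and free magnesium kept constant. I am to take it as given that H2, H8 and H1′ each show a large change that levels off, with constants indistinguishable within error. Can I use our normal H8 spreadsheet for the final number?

What would make me distrust a single peak? Protons on one nucleotide can give quite different apparent constants. AMP does this with glycine and aspartate in phosphate buffer containing magnesium, for reasons that remain unsettled. If ATP behaved that way here, my colleague's model would inherit my arbitrary choice of signal.

But my starting facts cover that. Two positions on the base and one on the sugar give the same answer, all from large, saturating changes, and neither pH nor free magnesium is drifting. Any of the three will serve. H8 is already in the spreadsheet, so I'll use it.

I'll begin by referencing the spectra consistently and entering the H8 position against total lysine concentration, allowing for any dilution. The scatter among matched lysine-free replicates will tell me the noise in a peak position.

Next comes the fit for the starting shift δ₀, the limiting change Δδmax and Kd. If Kd is far above 1 mM, little of the added lysine is bound, and δ = δ₀ + Δδmax·L/(Kd + L) is adequate. Otherwise I'll replace the fraction L/(Kd + L) with [B − √(B² − 4AL)]/(2A). Here A is total ATP, L is total lysine and B = A + L + Kd.

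I'll look over the residuals as I would for any curve, then bootstrap the fit to get a confidence interval. My colleague can run the model at both ends of that interval to see how much the uncertainty matters.

The handover note needs the temperature, buffer, pH and free magnesium, since the constant applies to those conditions. One sentence will record that H2 and H1′ agree. I have no reason to build a more elaborate analysis, so I'll run the normal spreadsheet and send the H8 value with its interval.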